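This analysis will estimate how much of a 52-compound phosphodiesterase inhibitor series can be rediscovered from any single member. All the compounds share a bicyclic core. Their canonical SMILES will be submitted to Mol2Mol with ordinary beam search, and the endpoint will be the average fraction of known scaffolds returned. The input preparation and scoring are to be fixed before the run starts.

Keep the canonical inputs. Rewriting strings to lead with the core helps a model such as ANNalog, trained on randomised, aligned pairs. Mol2Mol was trained on canonical SMILES, and under ordinary beam search it recovers more scaffolds from them. Unforced core-first strings can sacrifice about a third of its recall.

For each compound, we will divide distinct known Bemis–Murcko scaffolds recovered by the number known, excluding its own from both, and then average. All 52 will run in canonical form at one beam width.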